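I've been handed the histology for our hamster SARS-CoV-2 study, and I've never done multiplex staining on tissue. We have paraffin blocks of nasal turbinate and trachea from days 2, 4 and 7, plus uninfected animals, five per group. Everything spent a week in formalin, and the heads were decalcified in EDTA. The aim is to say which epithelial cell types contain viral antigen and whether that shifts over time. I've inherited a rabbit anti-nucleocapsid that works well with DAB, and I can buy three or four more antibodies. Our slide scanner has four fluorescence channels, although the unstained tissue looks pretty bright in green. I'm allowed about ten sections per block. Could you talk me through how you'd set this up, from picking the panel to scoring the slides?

I'd run two small panels on adjacent sections, leaving green empty to record autofluorescence.

1. Use DAPI, nucleocapsid in far red and one cell marker in orange-red. Buy non-rabbit antibodies, ideally with published hamster staining, for acetylated tubulin (ciliated), KRT5 (basal), MUC5AC (goblet) and OMP (olfactory neurons). Start with tubulin and OMP as your two core panels, then add the others on further sections.
2. Cut 4 µm sections onto charged slides at matched levels. Allow four for staining, one for H&E, one for DAB and four spare.
3. Optimise on surplus tissue, starting with your DAB retrieval and comparing pH 6 with pH 9 for 20 minutes. Bake for an hour at 60°C, as turbinates lift.
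4. Incubate primaries overnight at 4°C and use cross-adsorbed secondaries. Include uninfected and no-primary controls. If signal is weak after that long fixation, use tyramide amplification, which also permits sequential rabbit antibodies.
5. Scan at fixed exposures and score blind in QuPath, separating respiratory, olfactory and tracheal epithelium. Identify sustentacular cells by their apical position and lack of OMP.
6. Report the percentage of antigen-positive cells of each type per animal, with an unclassified category for cells that have lost markers. Record epithelial loss too, since shedding can mimic a tropism shift, and expect little antigen by day 7.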